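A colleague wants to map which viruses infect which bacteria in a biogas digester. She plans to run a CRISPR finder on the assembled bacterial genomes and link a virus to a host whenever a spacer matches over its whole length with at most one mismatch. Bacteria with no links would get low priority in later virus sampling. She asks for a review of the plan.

Spacer lists arise when a program estimates the extent of a repeat and reports whatever lies between its copies. If it stops short, the leftover repeat bases join every spacer. About eight bases are misplaced this way across one cluster of short Leptospira interrogans serovar Lai arrays in CRISPRCasdb. The rate in digester genomes is unknown, but a block that size could easily exceed her mismatch allowance, making a real host appear to have no viruses.

The review therefore asks for one step before matching. For each repeat family, she should remove duplicate spacers, put the rest in one orientation, and align them first by their starts and then by their ends. A block common to nearly all belongs in the repeat, particularly if it completes a characterized relative's repeat on either strand. With only one or two spacers, that repeat comparison must decide.

Moving the block makes the repeat whole, though no comparison has established how much it helps a search. She should reassign any such block, leave spacers with varied ends alone, and only then build the network and set sampling priorities.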